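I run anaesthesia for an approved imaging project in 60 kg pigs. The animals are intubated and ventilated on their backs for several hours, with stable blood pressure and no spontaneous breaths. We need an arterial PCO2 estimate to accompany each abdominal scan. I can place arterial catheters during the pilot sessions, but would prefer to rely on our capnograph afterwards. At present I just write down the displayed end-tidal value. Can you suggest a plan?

Use the pilot to test a reading taken after a long inspiratory hold. Ordinary end-tidal PCO2 generally falls below arterial, and the difference can change as dependent lung collapses. It is tempting to write this off as fixed dead space. Yet in passive adult humans, a 10-second hold and a 4-second expiration eliminate the average difference, probably because gas mixes and approaches venous PCO2, closed units reopen and slow units empty.

In people, the result is about 1–2 mm Hg above arterial, with a standard deviation around 3. Even that evidence is slight, and you cannot assume that the figures transfer to pigs.

1. Agree the manoeuvre with your veterinarian and confirm that your approval covers it. Before each attempt, check that the pig is stable, passive and able to tolerate a pause.
2. Note the ordinary end-tidal value.
3. Just before measuring, choose 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2 to obtain 4 seconds of expiration. Do not alter inspired oxygen.
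4. Collect arterial blood, then immediately hold at end-inspiration for 10 seconds. Watch blood pressure and release early if it drops. Slowing expiration without the hold is likely to leave part of the gap.
5. Record PCO2 at the end of the very first exhalation. Accept it only with a capnogram plateau and a flow trace free of efforts, which can pull the value down.
6. Put the ventilator back to its earlier settings. Avoid averaging back-to-back holds, as each may influence the next.
7. Subtract arterial PCO2 from both kinds of reading. For each, calculate the mean difference ±1.96 standard deviations, accounting for repeated measurements within animals.

Assess bias and scatter separately. If the hold reduces both, adopt it. If it only shifts the mean, as may happen with healthy lungs, an offset from your pilot could serve equally well. Keep blood gases for unstable animals and for scans that require tight CO2 control.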